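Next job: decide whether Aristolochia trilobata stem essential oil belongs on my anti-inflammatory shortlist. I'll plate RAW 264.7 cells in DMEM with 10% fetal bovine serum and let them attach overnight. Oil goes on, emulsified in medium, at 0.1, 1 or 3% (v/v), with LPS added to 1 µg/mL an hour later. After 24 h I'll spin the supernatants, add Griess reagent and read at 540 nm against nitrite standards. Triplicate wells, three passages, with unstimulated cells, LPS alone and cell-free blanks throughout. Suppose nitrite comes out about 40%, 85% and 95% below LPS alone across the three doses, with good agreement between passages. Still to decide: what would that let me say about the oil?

Only that the oil lowers nitrite at doses likely to kill the cells. That would not earn it a place on the shortlist.

Dead macrophages make no nitric oxide, so the question is whether these doses are high enough for that to matter. At a density of roughly 0.9 g/mL, they come to about 0.9, 9 and 27 mg/mL. Essential oils partition into membranes and are commonly cytotoxic at tens to hundreds of µg/mL. Serum binding and evaporation will soften the exposure, but I should expect extensive death at 1% and 3%, and cell loss could explain the whole 40% fall at 0.1%. None of my controls measures survival, and killing would be just as dose-dependent and reproducible as true inhibition.

I'll redo the range at roughly 1 to 200 µg/mL, measure viability in the same LPS-treated wells after taking the supernatant, and inspect the monolayers. The oil makes the list if nitrite falls clearly at doses that leave viability at about 90% or more of LPS alone.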